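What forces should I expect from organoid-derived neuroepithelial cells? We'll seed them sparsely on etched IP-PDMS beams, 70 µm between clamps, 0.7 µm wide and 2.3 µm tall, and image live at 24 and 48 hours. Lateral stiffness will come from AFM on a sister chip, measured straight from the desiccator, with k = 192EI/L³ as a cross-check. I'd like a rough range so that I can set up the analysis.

The range depends on your reference chip, which shares the working chip's geometry but not its surroundings. In a very slender bridge, geometry is only part of the stiffness. Lengthwise tension can contribute much of it, and may differ between a dry specimen and a soaked one, while a pure bending formula omits it altogether.

Neuroepithelial cells typically pull with about 6 nN, give or take 3, which would move your beams a few micrometres. Your sister chip would turn that into about 35 nN, and the formula into less than 1 nN. You might conclude that organoid cells are unusually powerful, or that you had printed the wrong dimensions.

Simply being in liquid makes these beams about six times less stiff, after which 37°C and two days in medium do little. Even then they are around eight times stiffer than your formula predicts, and three times stiffer than finite elements without prestress. Shrinkage tension that only partly relaxes is the probable, though unproven, reason.

Measure the sister chip submerged, pushing across the thin width at midspan with a calibrated tipless cantilever within threefold of the expected 0.002 N/m. Check that the curve stays straight over your cells' deflections, and recheck in warm medium at both imaging times. Don't shift the result towards the formula. Until you have the wet measurement, divide the dry stiffness by six and mark every force as provisional.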